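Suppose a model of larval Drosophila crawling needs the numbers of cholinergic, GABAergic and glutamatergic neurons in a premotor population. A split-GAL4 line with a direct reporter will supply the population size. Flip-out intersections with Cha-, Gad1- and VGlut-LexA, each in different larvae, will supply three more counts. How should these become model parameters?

Let P be the number of cells the direct reporter reveals. An intersection uses another reporter in another animal, so its count is I = S + E, where S cells belong to the counted parent pattern and E do not. The labelled share of the parent is S/P, but the available ratio is

I/P = S/P + E/P.

Likewise, P − I understates the unlabelled remainder by E. Both calculations require E = 0, which I < P does not establish.

If the three intersections are nested and do not overlap, their sum cannot exceed P beyond sampling variation. That bound can fail: for one line in the adult female abdominal ganglion, the sum approaches 2P. Whether larvae behave similarly needs checking, so tabulate all four means with spreads and animal numbers, and compare the sum with P.

To remove E, measure within parent animals. Stain about six for reporter, GABA and nuclei, image alike, count blind, and calculate f = double-positive cells / all reporter-positive cells.

Give the model fP GABA-positive neurons, and leave the other two numbers as free parameters.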